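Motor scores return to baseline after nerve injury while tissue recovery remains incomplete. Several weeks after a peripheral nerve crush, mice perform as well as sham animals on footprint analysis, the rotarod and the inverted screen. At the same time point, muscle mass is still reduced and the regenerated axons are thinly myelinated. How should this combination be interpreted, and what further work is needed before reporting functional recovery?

This is the expected pattern after a crush: reinnervation is sufficient for undemanding tasks, but recovery is incomplete. Walking requires only a fraction of maximal force, and the three healthy limbs compensate on the rotarod and screen. Footprint scores typically normalize three to four weeks after sciatic crush, while muscle mass lags. Regenerated myelin can remain thin indefinitely, so it does not by itself establish a functional deficit.

The most useful addition is in situ force in the tibialis anterior or gastrocnemius, compared with shams. Low absolute tetanic force with normal force per cross-sectional area indicates smaller but healthy muscle. Greater force with direct than with nerve stimulation indicates incomplete reinnervation or transmission failure. Record conduction velocity and compound muscle action potential amplitude in the same session, then collect tissue for endplate occupancy, fiber size, axon counts and g-ratios.

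Without a force rig, combine electrophysiology with a test that isolates the injured limb, such as slips on an irregular ladder or tapered beam. Confirm that the original tests detected an early deficit and are not simply at their cutoffs. Film the screen test to see whether the injured paw really grips, since weak mice may match sham times by keeping still, hooking their hind paws or wrapping their tails. A further time point at 10 to 12 weeks would help distinguish delay from a plateau.

For now, the data support the statement that "gross motor performance returned to sham levels despite persistent muscle atrophy and thin myelination."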